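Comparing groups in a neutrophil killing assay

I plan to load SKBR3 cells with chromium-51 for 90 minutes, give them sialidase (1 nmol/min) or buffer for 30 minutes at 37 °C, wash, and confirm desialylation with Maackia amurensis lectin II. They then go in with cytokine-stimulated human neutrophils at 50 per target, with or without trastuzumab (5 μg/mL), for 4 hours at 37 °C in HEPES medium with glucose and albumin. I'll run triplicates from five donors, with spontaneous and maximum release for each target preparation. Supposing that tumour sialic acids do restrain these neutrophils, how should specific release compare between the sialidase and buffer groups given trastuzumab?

Let's follow one target cell. Trastuzumab coats its HER2, and the neutrophil engages that antibody through Fc receptors, grips with CD11b/CD18 and tears at the membrane until chromium escapes. Tumour sialic acids oppose this by engaging inhibitory receptors such as Siglec-9, so removing them should ease a brake on killing.

We wash the enzyme away, though, and the targets are alive. Could they put the sialic acid back? They will begin to, through new synthesis and recycling of glycoproteins, and our lectin stain only shows the starting state. To erase the effect, they would need to restore most of the inhibitory ligands before much damage was done. Recovery generally takes many hours to a day or more, whereas stimulated neutrophils at 50 per target make contact within minutes and do much of their work in the first couple of hours. Partial recovery might narrow the gap, but it is unlikely to close it. Staining spare targets at four hours would show how much has returned.

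We might also wonder whether sialidase simply makes the targets leaky. A 30-minute treatment is usually well tolerated, and each preparation has its own spontaneous and maximum release. We subtract the spontaneous counts from both the experimental and maximum counts before dividing, which accounts for modest differences in leakage or loading. The wells without trastuzumab will reveal any antibody-independent killing.

So, with trastuzumab, we should see higher specific release from sialidase-treated targets than from buffer-treated ones. Absolute killing will vary between donors, so the increase will be clearest within each donor's pair, and its size can't be predicted from the design. Without trastuzumab, both groups should stay near background.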